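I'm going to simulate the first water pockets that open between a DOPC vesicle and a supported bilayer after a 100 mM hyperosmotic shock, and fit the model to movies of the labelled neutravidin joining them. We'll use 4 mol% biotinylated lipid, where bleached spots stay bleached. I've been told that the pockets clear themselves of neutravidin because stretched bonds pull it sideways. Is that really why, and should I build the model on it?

Bond stretching is a possible cause, but it has not been demonstrated. The movement itself is what you can build on: even neutravidin that shows no photobleaching recovery gets pushed aside, leaving dark holes.

Let your linkers move sideways as pockets open, and conserve their number. Pinning them and breaking their bonds in place would wrongly give a uniformly bright patch. Treat any stretching force as a hypothesis.

In your movies, sum background-subtracted neutravidin intensity over the adhered area, correcting for bleaching with an unshocked sample. Fit the model to the early frames where holes are dark and that total holds.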